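In the gut lymph nodes of a two-week-old mouse, about half of one subset of Thetis cells, a type of immune cell, show no signal for the marker normally used to find them. They make too little of it. Count only marked cells, and those members disappear.

Something similar can spoil searches for the targets of ubiquitin-removing enzymes. An inactive enzyme is supposed to hold targets especially well, but it can miss one that the normal enzyme catches, probably because ubiquitin blocks its active site. Each search has turned a common trait into a compulsory one.

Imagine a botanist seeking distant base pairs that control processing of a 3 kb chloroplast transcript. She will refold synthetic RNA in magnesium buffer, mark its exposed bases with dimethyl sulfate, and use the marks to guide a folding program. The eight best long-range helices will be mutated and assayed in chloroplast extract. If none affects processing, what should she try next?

Her eight all had to pass one screen, and such a screen can remove an entire kind of answer. Chemical protection is her compulsory trait. It reflects the commonest shape of the refolded RNA, so failure would not show that distant pairings are irrelevant.

With the related SHAPE method, limited evidence shows that functional pairings can be hidden, probably because they are short-lived or need proteins. Requesting runner-up structures or adjusting settings slightly may not expose them. Her probe merits the same suspicion.

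To check, she should fold the full sequence without probing data or a distance limit, and test the likeliest new helices, even those with reactive strands or nearby alternative partners. She should mutate each strand separately, then combine the changes to restore pairing. A functional helix should give clearly better processing in the double mutant than in either single.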